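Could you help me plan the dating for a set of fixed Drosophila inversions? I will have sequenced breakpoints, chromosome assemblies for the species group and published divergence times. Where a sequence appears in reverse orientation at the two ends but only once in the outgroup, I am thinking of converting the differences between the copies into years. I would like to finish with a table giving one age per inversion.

Build the table around which species carry each inversion. In Drosophila, an inversion can split an earlier duplication, so the copies make it seem too old even when the outgroup has just one. That age discrepancy rests on synonymous changes in a lone gene pair. The pattern is known from D. mojavensis chromosome 2, so elsewhere allow for both older copies and copies made by the inversion.

1. For each inversion, record the age of the carriers' common ancestor and of their split from the nearest noncarrier. It normally arose between the two.
2. Locate duplicates by aligning the breakpoints against each other and an uninverted genome.
3. Measure divergence, K, for each pair, using noncoding sites in segments or synonymous sites in genes that a family tree confirms as co-orthologs of the outgroup gene.
4. Divide K by 0.0222, twice the neutral rate, to get millions of years.

Give every inversion its interval in the main column. Put copy dates that fit in a "working estimate" column, and clearly older ones in a separate "duplication age" column.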